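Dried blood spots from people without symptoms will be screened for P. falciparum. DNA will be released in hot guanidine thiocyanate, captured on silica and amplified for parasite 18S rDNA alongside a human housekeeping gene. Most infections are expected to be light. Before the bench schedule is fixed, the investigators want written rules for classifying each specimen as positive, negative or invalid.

Calling every human-positive, parasite-negative specimen uninfected could misclassify carriers. Lysing overnight at 65 °C can erase a weak parasite signal even as host DNA yield rises.

We will therefore lyse for one hour, never beyond two, and purify straight away. Samples that cannot be finished that day will stay dry. Each batch will carry a blank and a low-density parasite spot. If that spot fails, all negatives will be invalid and re-extracted, whatever the human gene shows. Because field validation is lacking, we will check any timing change against one hour using parasite Ct.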